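An old pika dropping can pass for fresh, and a call from outside a survey plot can seem to come from within. Over repeated visits, such slips make empty plots look occupied, so ecologists anchor their estimates on unmistakable records. Wherever any positive counts, occasional errors accumulate.

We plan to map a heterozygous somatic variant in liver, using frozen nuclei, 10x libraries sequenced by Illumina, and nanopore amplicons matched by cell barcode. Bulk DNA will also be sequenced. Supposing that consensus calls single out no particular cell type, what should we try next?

The parts correspond:

| Survey | Liver |
|---|---|
| Empty plot | Non-carrier nucleus |
| Misjudged sign | Spurious molecule |
| Unmistakable record | Independently seen molecule |

False mutants could be blurring a restricted distribution. Overcalling occurs in brain lesions, possibly through PCR chimeras and tag errors, but in liver it is only a suspicion. Check whether the mutant fraction far exceeds twice the bulk allele fraction.

Then build a strict set, requiring each barcode and molecular identifier (UMI) pair to appear in the Illumina reads for the target gene. Identify carrier types from this set, and use barcode-only calls just to compare expression within them. Unlike an unmistakable sighting, a strict call may still be wrong. Check unexpected survivors in DNA before discarding them, as with the disputed microglia of cortical dysplasia.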